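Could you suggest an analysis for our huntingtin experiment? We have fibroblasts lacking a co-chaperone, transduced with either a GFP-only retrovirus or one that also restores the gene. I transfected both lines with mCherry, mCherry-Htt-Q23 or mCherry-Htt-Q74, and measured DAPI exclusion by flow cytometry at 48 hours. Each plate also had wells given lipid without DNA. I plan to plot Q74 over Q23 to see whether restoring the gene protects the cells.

Hold off on that ratio. Q23, or even mCherry, may selectively kill your GFP-carrying knockout, and dividing by a lowered control would hide both its vulnerability and the rescue.

Within each line, first calculate viable fraction with construct / viable fraction with lipid alone, for all three constructs. Use a control as denominator only if it scores near one in both lines. Otherwise, compare the lipid-normalised values, with the controls plotted alongside. Control toxicity that vanishes on rescue suggests protection against expression stress generally. An expansion-specific claim still needs Q74 to fall below Q23.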